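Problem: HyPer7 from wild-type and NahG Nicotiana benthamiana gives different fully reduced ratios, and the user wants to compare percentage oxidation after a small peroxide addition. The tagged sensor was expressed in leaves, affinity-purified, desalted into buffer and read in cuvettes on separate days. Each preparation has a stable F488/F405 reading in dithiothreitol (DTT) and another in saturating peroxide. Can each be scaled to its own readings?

Yes, each can. DTT becomes an unreliable minimum in living tissue with altered redox balance, including salicylic-acid-depleted NahG leaves, where it can oxidise HyPer7, probably by provoking cellular peroxide production. These samples are purified protein in buffer, so no cells remain to mount that response. Calibrate as usual, taking each preparation's DTT plateau as Rmin and its peroxide plateau as Rmax, and calculate 100 × (R − Rmin)/(Rmax − Rmin). Read each sample and its endpoints in one session with the same settings, which accounts for day-to-day instrument differences.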